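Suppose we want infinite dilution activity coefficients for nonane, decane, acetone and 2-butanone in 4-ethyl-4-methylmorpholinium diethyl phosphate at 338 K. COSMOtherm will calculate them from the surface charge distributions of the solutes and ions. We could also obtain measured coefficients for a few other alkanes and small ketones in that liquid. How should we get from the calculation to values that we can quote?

Each prediction comes from ln γ∞ = Δμ/RT, where Δμ compares the solute's dissolved and pure-liquid standard chemical potentials. An energy error therefore multiplies γ∞, making ln(predicted/measured) the natural error measure. Extra computing need not shrink it. Here, costly BP-TZVPD-FINE overshoots alkanes about tenfold but handles small ketones best, while cheap BP-SVP-AM1 undershoots alkanes yet comes closest. Errors must therefore be judged by family. Because labs obtain differing results, check both levels and BP-TZVP against your measured coefficients on one mole-fraction basis. For each family, quote the level with the smallest root mean square log error.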